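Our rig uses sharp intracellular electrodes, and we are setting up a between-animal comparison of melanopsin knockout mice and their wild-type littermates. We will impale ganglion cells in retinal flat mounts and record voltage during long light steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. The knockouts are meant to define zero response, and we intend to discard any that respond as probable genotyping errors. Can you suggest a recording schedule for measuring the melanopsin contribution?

Membrane voltage reveals withdrawn excitation as well as added excitation, whichever electrode you use. Your mixture may leave some dark excitation from OFF bipolar cells, probably through GluK1 kainate receptors. Light removes it, so a correctly genotyped knockout can hyperpolarize throughout the step and burst afterward. Keep those animals, and define zero only with the GluK1 antagonist ACET present.

In both genotypes, begin in plain medium, introduce L-AP4, follow with D-AP5 and DNQX, and finish by adding 1 μM ACET. In each solution, present 15-second steps between 11 and 13.5 log photons/cm²/s. Measure the voltage floor beneath the spikes during the closing five seconds, relative to baseline, and score offset firing on its own. Give some retinas vehicle on the same schedule to control for continued drug penetration.

Compare genotypes in ACET, looking for slow depolarization that increases with intensity.

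Leakage has limited support, varies between laboratories and may be invisible in population spiking. Your knockout traces before and after ACET will show whether it occurs on your rig.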